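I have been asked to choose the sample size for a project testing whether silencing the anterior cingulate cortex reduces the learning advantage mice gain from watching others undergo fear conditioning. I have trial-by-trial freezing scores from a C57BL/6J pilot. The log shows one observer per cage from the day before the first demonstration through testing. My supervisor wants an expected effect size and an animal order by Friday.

My calculation depends on how much advantage there is to reduce. These observers lived alone from 24 hours before watching, which weakens later fear acquisition, so their scores could mislead me. I will request a new pilot with familiar cagemates kept together before and between sessions, separated only briefly for procedures. Identically housed and primed tone-only controls will let me estimate the advantage and its variance. The housing evidence is too thin to supply a correction factor, but adding isolated versions of both groups would let me check the cost.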